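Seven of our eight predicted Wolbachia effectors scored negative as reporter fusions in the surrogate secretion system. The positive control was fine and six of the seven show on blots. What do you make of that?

Most likely, several predictions are wrong, and the surrogate or the fusion design may be missing some real effectors too. One hit in eight is unsurprising, since effector prediction gives many false positives and Wolbachia signals must be recognised by a foreign machine.

- The six expressed proteins are inconclusive if you tagged only one end, even if the bands are full length. They could also need Wolbachia chaperones or its own coupling protein, VirD4, and a positive control native to the surrogate wouldn't reveal that.
- The one missing from the blot remains untested. Try codon optimisation or gentler induction.
- The positive is your lead, once you show that its signal disappears in a secretion mutant.

Check reporter orientation first. Type IV signals are usually C-terminal, so the reporter normally goes on the N terminus, but some substrates are delivered well only the other way round, perhaps because the tag disturbs folding or chaperone binding. How often is unclear, so build the missing orientation for each negative and test it in wild type and the mutant. If both fail, fuse just the last 50 to 100 residues of your best two or three negatives, which removes domains that might obstruct export. Run your hit alongside, ideally at reduced expression, to gauge sensitivity.

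If they stay negative, I'd pursue the hit and report the six as "not detected in the surrogate", stating the orientations and sampling times. For a favourite candidate, try a system using Wolbachia VirD4 or a chimera of it, or immunostain infected insect cells with cured cells as the control.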